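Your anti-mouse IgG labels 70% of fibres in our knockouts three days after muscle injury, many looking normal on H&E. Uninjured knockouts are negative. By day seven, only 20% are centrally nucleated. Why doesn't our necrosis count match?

Most likely the IgG count includes fibres that leaked but survived. Anti-mouse IgG detects endogenous antibody that has entered through a damaged membrane, which doesn't necessarily mean the fibre died. Normal H&E and limited regeneration both fit that, since truly necrotic fibres should usually be fragmented or invaded by day three.

1. Test for reversible leakage first. On serial day three sections, compare IgG with H&E, desmin and CD68, using laminin to outline fibres. Count fibres as necrotic when IgG coincides with structural breakdown or macrophage invasion. Score positive fibres separately as leaky if they match uninjured knockout fibres in size and shape, with peripheral nuclei and no surrounding infiltrate. Internalised dystrophin or nNOS can occur in both, so neither confirms death. Use non-mouse primaries and cross-adsorbed secondaries. A strict count near 20% would largely explain the mismatch. If the leaky fibres survived, that region should contain full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin at day seven.
2. Some signal may be spillover. Injured muscle is full of interstitial IgG, which can spread across sections during staining, so uninjured muscle alone is too easy a negative control. Look for rim staining or faint haze rather than filled cytoplasm. Fix freshly cut sections promptly, titrate the antibody and use identical exposures throughout. Set your threshold on uninjured knockouts and check it against spared fibres in injured wild types, since apparently spared knockout fibres may be leaky.
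3. Regeneration may be delayed or failing in the knockout, making central nuclei underestimate death. This is less likely given your H&E, but check day seven for persistent necrotic fibres, small embryonic myosin-positive fibres and reduced total fibre number. If you see these, add day fourteen.
4. The counts may sample different things. Injury varies along the muscle, and a thin section misses some central nuclei. Count whole cross-sections at several matched levels.

Start with the serial sections, as they need no new animals, and run injured wild types alongside if you have them. If it remains unclear, give Evans blue around the time of injury in the next cohort and look for dye-positive fibres that remain intact and uninvaded several days later, though survivors may clear the dye. More of these in knockouts would suggest fragile membranes or slow resealing, which could be a phenotype worth pursuing.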